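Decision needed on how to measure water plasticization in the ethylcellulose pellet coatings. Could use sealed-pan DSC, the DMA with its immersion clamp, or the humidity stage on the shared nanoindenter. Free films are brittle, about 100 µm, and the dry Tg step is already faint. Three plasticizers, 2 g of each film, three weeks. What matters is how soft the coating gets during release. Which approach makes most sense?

Use the DMA with the immersion clamp, because it directly measures softness in the release medium. Your faint DSC step will be harder to find wet, and humid nanoindentation misses plasticizer leaching.

1. Spend the first few days on mounting. Cut strips about 5 by 20 mm with a fresh blade, warming the film gently if it cracks. Each weighs only about 10 mg, so you have plenty.
2. Clamp lightly in tension, starting at 1 Hz, 0.05% strain and 0.01 N preload, with force tracking.
3. Record a dry baseline at 37 °C, add prewarmed medium and follow the modulus over your release period. Run three strips per plasticizer.
4. Report the minimum wet storage modulus, its ratio to the dry value and the final modulus. Films may soften as water enters, then stiffen as plasticizer leaves.
5. Soak, weigh, dry and reweigh parallel pieces to separate water uptake from leaching.

Cure the films as you do the pellets, and expect a thinner coating to change faster. If strips keep breaking during mounting, presoak them briefly and load them wet. Failing that, use the nanoindenter at its highest humidity for a ranking, which also works on actual pellets. DSC is only worth trying if you specifically need a wet Tg.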